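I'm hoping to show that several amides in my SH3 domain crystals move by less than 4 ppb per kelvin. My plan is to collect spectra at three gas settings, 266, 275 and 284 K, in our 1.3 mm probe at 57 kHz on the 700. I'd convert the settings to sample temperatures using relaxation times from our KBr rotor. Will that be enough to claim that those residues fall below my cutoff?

It won't be enough yet, because my cutoff depends on the span. In this sort of setup, bromine T1 can track the settings and still give a span half again as wide as the bromine shift does, with temperatures some 10 K apart. A supposed 3 ppb/K would then become 4.5 on the shift scale, reversing my claim. Other labs' results are mixed, so I need to see what our probe does.

I'll tie the shift to a known temperature without involving T1, then take both readings together at each settled point, at slow spinning and 57 kHz. Returning to 266 K will expose drift. If absolute values and spans each agree, my plan stands.

If they don't, I'll inspect the referencing and fits, then run neat methanol with the same probe, settings, speed and flow. Its hydroxyl–methyl gap Δ, in ppm, gives kelvin as 409.0 − 36.54Δ − 21.85Δ². T1 is the likelier outlier, though that isn't established, so I'll start from whichever span methanol backs and state the disagreement. If no two agree, I'll report the range and claim only residues that pass on every scale.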